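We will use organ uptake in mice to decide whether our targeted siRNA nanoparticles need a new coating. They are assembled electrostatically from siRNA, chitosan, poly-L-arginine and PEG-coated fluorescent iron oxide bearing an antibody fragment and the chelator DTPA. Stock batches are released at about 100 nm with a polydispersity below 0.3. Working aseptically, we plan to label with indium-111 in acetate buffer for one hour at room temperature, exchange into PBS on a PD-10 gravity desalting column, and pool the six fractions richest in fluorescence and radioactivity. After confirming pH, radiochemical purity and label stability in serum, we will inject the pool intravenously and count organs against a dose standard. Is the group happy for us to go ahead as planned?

The indium itself should not disturb the particles. Ten megabecquerels of indium-111 is only about six picomoles, tiny beside the roughly three nanomoles of phosphate charge in each microgram of siRNA. Free indium or transfer to transferrin could distort organ counts, but your purity and serum stability checks address both. Dilution on the column is also manageable, since even a few percent of that activity is ample for gamma counting against a dose standard.

The buffer changes are more serious, because charge holds these particles together and helps keep them apart. Chitosan has a pKa near 6.5, so it goes from about 90% protonated in acetate at a typical pH of 5.5 to about 10% in PBS. Physiological salt also shortens electrostatic screening to under a nanometre, and phosphate can bridge polycations. Poly-L-arginine stays charged and PEG offers protection, so the particles may survive, but aggregation or rearrangement is a real risk. Your 100 nm release figure describes the material before any of this.

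None of your later checks would reliably reveal that change. A PD-10 column excludes everything above roughly 5 kDa, so intact particles, detached iron oxide and any aggregates that pass through elute together. Fluorescence and indium both track the iron oxide component, so they would coincide in every case, with excellent radiochemical purity. Yet a one-micron cluster can contain several hundred original particles, meaning that one such cluster per thousand particles could carry around a third of the dose. Clusters of that size favour liver and spleen uptake, and those several microns across can lodge in lung capillaries. You could then blame the coating for a handling effect.

Before injecting, please measure size by dynamic light scattering on the final PBS pool, after the same delay the doses will experience. An identically processed nonradioactive batch will do if necessary. Proceed if it remains near 100 nm with polydispersity below 0.3. Aggregation is far from certain, but plausible enough to mislead your coating decision.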